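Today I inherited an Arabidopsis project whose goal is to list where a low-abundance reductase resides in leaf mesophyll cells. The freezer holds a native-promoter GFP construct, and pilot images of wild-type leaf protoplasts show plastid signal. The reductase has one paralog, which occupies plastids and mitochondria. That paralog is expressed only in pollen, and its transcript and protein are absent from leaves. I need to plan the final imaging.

Ordinarily I would image the native-promoter fusion in wild type, which can undercount compartments if the same cells contain an abundant, redundant paralog. That circumstance calls for comparing the paralog's knockout with wild type, backed up by a strong-promoter fusion.

Here, though, the paralog is confined to pollen. My mesophyll cells already lack it, so a knockout would remove nothing from them. The ordinary experiment fits the question.

I will transfect several independent batches of wild-type leaf protoplasts and image them after roughly 24 hours. Chlorophyll will identify plastids, and a dye will identify mitochondria. Stained, untransfected cells will define background at the same settings. I will include an exposure long enough for dim structures, check overlap in individual optical sections, and note what fraction of cells in each batch shows each location.

Then I will report the compartments I detect, specifying the promoter and cell type. If only plastids are labeled, that is the result I will write down.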